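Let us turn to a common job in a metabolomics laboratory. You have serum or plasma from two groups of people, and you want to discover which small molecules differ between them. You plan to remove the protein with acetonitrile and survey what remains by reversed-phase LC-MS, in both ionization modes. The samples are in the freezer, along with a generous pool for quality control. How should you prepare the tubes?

Bring the sample to 1% formic acid by volume before any acetonitrile touches it. Solvent alone removes protein well, but can leave weaker, less reproducible signals. We suspect that hydrophobic metabolites follow their carrier proteins into the pellet unless acid releases them. Internal standards delivered in the solvent may hide this, since they have had no time to bind.

Dose and order both count. Below 1% you fall short, and going up to 5% adds nothing. Acid in the finished extract or mobile phase is no replacement. Acid in the acetonitrile works, though a little less consistently.

First, divide the sample volume by the stock percentage minus one. With 10% aqueous formic acid and 50 µL of serum, that means adding 5.6 µL. Second, vortex for 30 seconds and hold on ice, keeping contact brief and equal across tubes. Third, add four volumes of cold acetonitrile, about 220 µL, and vortex for another 30 seconds. Finally, chill for 30 minutes, centrifuge at 16,000 × g for 15 minutes at 4 °C, and take the supernatant. The solvent ratio, timings and spin are conventional starting points. Treat blanks and pooled controls identically.

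Expect higher intensity in both polarities, and closer replicates mostly in positive mode. Because the evidence comes from one laboratory and largely unidentified features, test this first. Extract at least five pool replicates with acid and five without, and run both polarities. For each feature, calculate 100 times the standard deviation divided by the mean. Switch if intensity rises, more features fall under 30% and 5% variation, and your priority analytes survive. Ignore a slight drop in total feature count.

Glycine, phenylalanine, tryptophan and glutamine can read lower by hydrophilic interaction chromatography. Very polar or acid-labile targets, lipidomics, other solvents and other matrices need their own validation. And never mix preparations within a study, because they can highlight different features.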